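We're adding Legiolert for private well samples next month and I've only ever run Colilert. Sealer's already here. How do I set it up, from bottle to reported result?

Use the 100 mL potable protocol. You'll need Quanti-Tray/Legiolert trays, their rubber insert and Legiolert Supplement. Check that your sealer is the PLUS model.

1. Collect in a sterile bottle, with thiosulfate if chlorinated, and bring 100 mL to room temperature.
2. Check hardness with a dip strip. Add 0.33 mL of reconstituted supplement for low hardness or 1 mL for high, following the insert.
3. Dissolve the reagent, pour and seal.
4. Incubate paper side down at 39 ± 0.5°C for seven days, with humidity to prevent drying.
5. Count wells that are brown or more turbid than the negative control. No UV is needed.
6. Use the Legiolert MPN table and report Legionella pneumophila as MPN/100 mL.

Run positive and negative controls before launch, and reserve a separate incubator, since Colilert runs at 35°C.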